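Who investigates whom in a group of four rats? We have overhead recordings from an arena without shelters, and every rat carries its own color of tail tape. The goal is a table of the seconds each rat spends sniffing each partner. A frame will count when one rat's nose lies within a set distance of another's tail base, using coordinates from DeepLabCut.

A table built straight from multi-animal tracking would probably undercount sniffing and credit the wrong rats. Recorded time roughly equals true time multiplied by the fraction of sniffing frames with both points correct. Contact lowers that fraction because assembling overlapping animals drops points, which additional labels scarcely remedy.

So bypass assembly. Train a single-animal project with separate parts for each tape color (`pink_nose`, `pink_tailbase`, `green_nose`, and so on), labeling all four rats across many encounters. Every point is then predicted. Because misplaced predictions can create false sniffs, validate against hand-scored clips before tabulating.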